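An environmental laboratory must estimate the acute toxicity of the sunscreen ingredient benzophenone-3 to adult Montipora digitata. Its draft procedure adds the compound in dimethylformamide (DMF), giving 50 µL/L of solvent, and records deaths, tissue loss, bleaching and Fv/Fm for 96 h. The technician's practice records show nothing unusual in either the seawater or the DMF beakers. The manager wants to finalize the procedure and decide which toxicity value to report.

**1. Do the records show that the DMF is harmless?**

No. Below the customary limit of 100 µL/L, DMF can cause this coral to expel its mesenterial filaments, which are digestive threads. The four recorded endpoints can remain unchanged at over ten times that limit, so a stressed solvent control could pass. The onset is uncertain, being known from a single clone, and whether DMF changes another chemical's toxicity is untested.

**2. How should the laboratory dose the fragments?**

It should leave out the solvent. Stir excess compound with seawater in glass for at least 48 h at test temperature, allow at least an hour for settling, and collect the central 80% by glass pipette without particles. Dilute this saturated stock with seawater. Set the spacing from a pilot, since bleaching can begin hundreds of times below lethal levels.

Transfer fragments to fresh solutions at 48 h. Analyse fresh and aged water, renewing sooner if losses exceed 20%. Recovery is 100 × measured/nominal, and values outside 80–120% require mean measured concentrations. Expect this compound to fall short by roughly a quarter to a half.

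Should DMF prove essential, use about 6 µL/L or less, equally across treatments, and keep both controls. Score filament ejection and deep polyp retraction by stereomicroscope. If either is commoner with solvent, lower the dose and regard the results as potentially confounded.

**3. How is the test checked and reported?**

House six fragments per group separately. Include 38 µg/L nominal copper (80 µg/L CuCl₂), which should bleach them without affecting survival or Fv/Fm. Measure bleaching as greyscale brightness gained between standardized photographs, scaled across the experiment as 100 × (value − minimum)/(maximum − minimum). This does not measure pigment lost.

Proposed limits for negative controls are no deaths, tissue loss in at most one fragment, initial Fv/Fm of at least 0.45, and bleaching of at most 30%. Report the lower of the bleaching EC50 and the LC50.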